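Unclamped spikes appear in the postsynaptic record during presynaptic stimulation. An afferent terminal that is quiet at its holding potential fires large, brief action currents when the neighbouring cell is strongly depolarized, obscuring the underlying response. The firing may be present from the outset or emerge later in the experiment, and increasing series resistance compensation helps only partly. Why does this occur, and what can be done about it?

The spikes arise in axonal membrane beyond the reach of the clamp. Compensation improves control at the pipette but cannot remove the axial resistance between it and the spike initiation zone.

The simplest remedy is 0.5 to 1 µM TTX, provided the presynaptic cell releases under direct voltage steps. If presynaptic spikes are needed, put 2 to 5 mM QX-314 in the afferent pipette and allow five to ten minutes, remembering that it also reduces HCN and some other currents.

Blocking spikes leaves their trigger in place, so distinguish four possibilities:

1. Potassium from the strongly depolarized neighbour accumulates and depolarizes the fibre. Firing then tracks presynaptic outward current and survives receptor block. Use smaller, shorter steps or a presynaptic caesium and TEA internal.
2. Large synaptic currents cause voltage escape. Firing then peaks near maximal calcium current and disappears with an antagonist, such as 10 µM NBQX at glutamatergic contacts. Partial block or holding 10 to 20 mV more negative helps.
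3. Access deteriorates, particularly when firing emerges late. Compare test pulses, try gentle suction, and reject changes above 20%. If access is stable, check whether presynaptic outward current has grown.
4. The presynaptic seal fails. Depolarizing a potassium-filled pipette can then eject potassium onto the terminal and may trigger firing, mimicking the first possibility. Before leak subtraction, check the presynaptic record for a huge holding current, no membrane capacity transient and a straight current-voltage line through the origin. Exclude those sweeps from transmission analysis.

When blockers are unsuitable, measure only spike-free sweeps or the period before the first spike, because subtracting action currents does not restore voltage control.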